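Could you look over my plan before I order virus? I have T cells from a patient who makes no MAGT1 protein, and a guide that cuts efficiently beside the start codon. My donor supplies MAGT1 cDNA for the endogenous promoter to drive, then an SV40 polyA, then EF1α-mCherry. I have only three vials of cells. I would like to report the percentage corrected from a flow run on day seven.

Most people would report the red percentage, but mCherry with its own promoter can mark half a culture while the upstream cDNA yields virtually no protein. A polyA between them need not prevent this. The risk is poorly mapped across genes, so check yours.

Order MAGT1 without its stop codon, joined through P2A to mCherry, and delete EF1α and the intervening polyA. Both proteins then come from one natively driven message. Use one vial to stain for MAGT1 against healthy and unedited controls. Report red cells as corrected only if the background-subtracted MAGT1-positive fraction approximately matches them.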